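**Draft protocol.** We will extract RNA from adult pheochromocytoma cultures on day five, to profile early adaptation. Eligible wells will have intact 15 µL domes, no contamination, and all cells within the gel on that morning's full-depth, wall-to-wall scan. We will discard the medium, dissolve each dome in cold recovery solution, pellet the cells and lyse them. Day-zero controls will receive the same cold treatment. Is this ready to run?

**Comments.** Chilling can alter expression, but your controls share that exposure.

The protocol also keeps one compartment and throws away the rest, which skews a profile if a distinctive population lives in the discarded part. In older pheochromocytoma cultures one does: organoids can develop outside the dome from about day 14, while the cells inside go on to contract into a separate cluster. Those cultures need whole-well imaging, feeding and collection.

Your eligibility scan, however, establishes that the medium and surrounding floor hold no cells on the day of harvest. The dome therefore contains the whole culture, and you can proceed as written.

1. Remove and discard the medium from eligible wells.
2. Dissolve the domes cold, matching the controls' timing.
3. Pellet the cells, lyse them promptly and extract RNA.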